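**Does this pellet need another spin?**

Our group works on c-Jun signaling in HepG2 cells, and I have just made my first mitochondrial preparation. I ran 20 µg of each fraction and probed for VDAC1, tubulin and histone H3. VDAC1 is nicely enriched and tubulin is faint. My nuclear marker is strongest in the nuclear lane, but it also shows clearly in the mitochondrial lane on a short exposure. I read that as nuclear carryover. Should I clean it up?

**Best answer:** Yes. Such a band can mislead when the marker is c-Jun or Jun-D, since both also live in HepG2 mitochondria. You probed for H3, however, which reports nuclear chromatin, so your reading is right.

Resuspend the pellet, spin at about 720 × g for 7 minutes, and take just the upper 70% of the supernatant. Recover the mitochondria at 10,000 × g for 12 minutes and blot again, aiming for at most a trace of H3 on a long exposure. If it persists, homogenize your next batch more gently.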